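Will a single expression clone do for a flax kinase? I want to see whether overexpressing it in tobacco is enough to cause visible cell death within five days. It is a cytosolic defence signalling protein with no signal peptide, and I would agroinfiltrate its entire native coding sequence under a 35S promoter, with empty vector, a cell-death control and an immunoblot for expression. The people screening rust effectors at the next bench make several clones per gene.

Yes, one will do. Your neighbours work with secreted proteins, for which they must decide whether and where to remove a signal peptide. A real rust effector can lose its cell-death activity in tobacco after the predicted peptide is cut off, and another can fail in flax with it left on, so they test both forms. Your kinase has no such peptide to retain or remove, and you are expressing the native protein with nothing missing. Make the one full-length clone and score it against your planned controls on day five.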